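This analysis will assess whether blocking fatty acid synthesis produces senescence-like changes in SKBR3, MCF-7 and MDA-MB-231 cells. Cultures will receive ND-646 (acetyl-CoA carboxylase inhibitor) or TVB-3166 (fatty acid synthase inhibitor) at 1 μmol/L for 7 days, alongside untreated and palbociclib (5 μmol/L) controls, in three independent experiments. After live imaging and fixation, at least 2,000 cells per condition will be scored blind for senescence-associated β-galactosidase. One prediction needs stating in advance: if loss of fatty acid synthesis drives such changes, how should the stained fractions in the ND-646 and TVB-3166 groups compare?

Let's draw the pathway first. Acetyl-CoA carboxylase makes malonyl-CoA, and fatty acid synthase uses it to make palmitate. ND-646 therefore lowers malonyl-CoA, while TVB-3166 tends to raise it, but both cut fatty acid production. If that shared loss is the cause, the two drugs should push staining in the same direction.

Could both instead act through side effects? We have chemically distinct inhibitors of different enzymes, each active well below 1 μmol/L. For agreement to mislead us, each would need an unrelated activity producing the same phenotype at this moderate dose. That is possible, but much less likely than an effect through their common pathway.

Next we consider the stain. It was established in normal fibroblasts and relies on senescent cells having much more lysosomal β-galactosidase than growing ones. Cancer lines can have appreciable background, and crowding over seven days can raise it. We would need untreated staining to approach the treated level before the comparison was lost, which is unlikely in subconfluent cultures. Each line has its own baseline, palbociclib provides a reference response, and live imaging shows crowding, enlargement and cell loss. Staining alone cannot establish permanent arrest, but our claim is only about senescence-like changes.

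So we should predict that both ND-646 and TVB-3166 raise the stained fraction above untreated levels, to broadly similar degrees within each responsive line. We should not demand identical percentages, because the depth of inhibition may differ, nor expect all three lines to respond equally. A rise with both would support loss of fatty acid synthesis as the driver. A rise with TVB-3166 alone, provided ND-646 had suppressed synthesis, would count against that explanation and point towards malonyl-CoA accumulation or another effect particular to that inhibitor.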